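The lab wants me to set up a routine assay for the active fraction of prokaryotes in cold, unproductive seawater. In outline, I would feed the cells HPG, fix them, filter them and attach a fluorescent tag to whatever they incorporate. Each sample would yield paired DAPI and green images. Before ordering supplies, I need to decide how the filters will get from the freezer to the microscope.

I should click unembedded filters with the full picolyl azide and copper protectant mixture, then move the cells onto gelatine-coated slides. The kit is the priority. With plain azide, Southern Ocean communities appear to have only about half as many active members, and doubling the dye or copper doesn't clearly help.

Each wedge will need 300 µl of mixture, with Alexa Fluor 488 picolyl azide at 10 µM and CuSO4/protectant at 2:1 (2 mM copper). The reaction takes 30 minutes at room temperature, away from light.

I also want a dark field, because background probably conceals the weakest cells. Aged seawater gives twice the background if embedded before clicking, and about a third as much once the cells are on glass. So I'll dry the clicked wedges face down on 3% gelatine and lift off the membranes, checking them afterwards and comparing counts before and after transfer.

Every batch will include cells killed before HPG addition, photographed at the same exposure, with the cutoff set so that under 2% score positive. I'll order the picolyl kit and gelatine today.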